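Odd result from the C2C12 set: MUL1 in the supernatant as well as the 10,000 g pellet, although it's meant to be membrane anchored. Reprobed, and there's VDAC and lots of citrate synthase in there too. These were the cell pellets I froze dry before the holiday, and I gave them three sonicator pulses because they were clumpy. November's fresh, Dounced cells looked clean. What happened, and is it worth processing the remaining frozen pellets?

You almost certainly broke the mitochondria. Freezing without cryoprotectant ruptures their membranes, releasing soluble citrate synthase from the matrix, and sonication makes vesicles too small to pellet at 10,000 g. MUL1 is most likely still anchored in those fragments alongside VDAC.

To confirm, spin the supernatant at 100,000 g for 45 minutes. MUL1 and VDAC should pellet while most citrate synthase stays soluble.

Whether the remaining pellets are worth processing depends on what you need:

- For total MUL1 levels, they're fine. Lyse directly in RIPA or SDS buffer with inhibitors.
- For membrane versus soluble protein, they're usable. Homogenize, clear at 800 g and go straight to 100,000 g, bearing in mind that this collects all membranes.
- For mitochondrial versus cytosolic localization, protease protection or cytochrome c release, grow fresh cells and Dounce as in November. Skipping sonication won't undo the freezing damage.

The clumping was probably DNA from broken nuclei, so treat the remaining pellets with Benzonase and 2 mM magnesium chloride in EDTA-free buffer. Before the next break, fractionate the cells fresh and freeze the fractions for blotting.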